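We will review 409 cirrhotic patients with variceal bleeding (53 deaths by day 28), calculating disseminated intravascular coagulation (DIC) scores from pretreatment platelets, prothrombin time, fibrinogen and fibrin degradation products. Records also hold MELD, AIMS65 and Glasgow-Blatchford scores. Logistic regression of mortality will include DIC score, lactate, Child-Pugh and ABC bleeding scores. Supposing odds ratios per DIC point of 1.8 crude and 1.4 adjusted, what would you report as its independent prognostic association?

The word "independent" means independent of the other terms in the model, so the main question is whether those terms adequately represent how ill the patients were. Lactate reflects hypoperfusion, Child-Pugh reflects liver dysfunction, and the ABC score covers age, comorbidity, mental status and blood results including creatinine. Four predictors for 53 deaths gives about 13 deaths per coefficient, which is reasonable when each score enters as a single term.

One might ask whether leaving out MELD, AIMS65 and Glasgow-Blatchford leaves the DIC score taking credit for severity. For that to matter much, they would have to carry substantial prognostic information that the chosen terms miss. However, MELD's bilirubin and INR are represented in Child-Pugh, and its creatinine in ABC. The albumin, mental status, age, urea and circulatory information in the other two scores is also largely covered. Adding all three would mostly duplicate information while cutting the deaths per coefficient to fewer than eight, so the planned adjustment is sensible.

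Prothrombin time contributes to both the DIC score and Child-Pugh. That overlap is appropriate for this question, since the adjusted coefficient measures what the DIC score adds once the usual assessment is known. The fall from 1.8 to 1.4 is consistent with part of the crude association being shared with liver disease and bleeding severity. A prognostic claim does not require that coagulopathy itself causes the deaths.

I would report an adjusted odds ratio of 1.4 per DIC point, with its 95% confidence interval and the crude 1.8 alongside. Provided the interval excludes 1, the score is independently associated with 28-day mortality, with each additional point corresponding to about 40% higher odds of death at the same lactate, Child-Pugh and ABC scores.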